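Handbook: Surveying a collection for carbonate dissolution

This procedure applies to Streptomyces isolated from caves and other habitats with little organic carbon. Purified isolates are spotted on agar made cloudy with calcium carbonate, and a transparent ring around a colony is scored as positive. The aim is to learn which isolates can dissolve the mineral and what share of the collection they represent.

Most people first add glucose to every plate to encourage acid production. That can help on dilute nutrient agar, but on minimal agar it can suppress clearing and conceal most dissolvers.

1. Use sugar-free minimal agar as the primary medium, to avoid that suppression. Each litre takes CaCO₃ (2 g), L-asparagine (0.5 g), K₂HPO₄ (0.5 g), MgSO₄·7H₂O (0.2 g), FeSO₄·7H₂O (0.01 g) and agar (10 g).
2. Pair it with the same agar plus 5 g/l glucose, so that sugar-dependent strains are also found.
3. Grow every isolate on both for four weeks at 28°C, with uninoculated controls to expose spontaneous clearing.
4. Score halos apart from growth, because a thriving colony can still be suppressed.
5. Compare the numbers clearing only one medium or only the other. The supporting evidence is narrow, so establish the direction in each collection.
6. Report both recipes, their positive fractions and the fraction positive on either. The last is a lower bound on laboratory capacity, since other conditions might reveal more dissolvers.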